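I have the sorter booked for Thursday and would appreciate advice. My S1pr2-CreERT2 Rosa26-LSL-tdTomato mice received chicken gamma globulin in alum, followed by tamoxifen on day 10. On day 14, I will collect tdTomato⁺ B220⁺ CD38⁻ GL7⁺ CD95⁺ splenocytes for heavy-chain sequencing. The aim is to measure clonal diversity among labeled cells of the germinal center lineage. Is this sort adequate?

It is. Extra precautions apply when sorting CD38⁺ GL7⁻ memory cells, since roughly half of those labeled by this driver may have bypassed germinal centers, and resolving them requires a division reporter. Reports on that vary, so test it locally before any memory project. Your CD38⁻ GL7⁺ CD95⁺ gate on day 14 selects germinal center cells themselves and leaves memory cells out. Go ahead with your existing mice. Exclude dead cells and doublets, collect your stated population, rerun an aliquot to verify purity, and compare clonal diversity at equal sampling depth.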